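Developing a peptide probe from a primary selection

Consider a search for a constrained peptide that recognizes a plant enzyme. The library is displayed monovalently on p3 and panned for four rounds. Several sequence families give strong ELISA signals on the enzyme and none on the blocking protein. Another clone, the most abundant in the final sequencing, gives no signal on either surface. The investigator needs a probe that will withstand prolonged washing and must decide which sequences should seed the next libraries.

Use the ELISA-positive families as parents, and continue on p3. First prepare representatives as folded synthetic peptides and measure them by SPR. For the best two or three, build libraries that preserve the cysteines and softly randomize the binding loops. A mixture containing 70% parental base and 10% of each other base changes roughly half the amino acids. Select with less target and longer washes, then measure several descendants by SPR, since matching ELISA signals do not imply matching affinities.

A different policy applies after multivalent p8 selections that yield only hits at tens of micromolar or worse. There, many weak contacts can carry a real binder to early dominance even though ELISA and SPR miss it. Such a clone is worth retaining, testing by competition and mutational selection, and improving through its untouched loops on p8.

This library, however, was monovalent from the outset. Avidity from p8 played no part in enrichment, and specific binders are already detectable in the format used for maturation. The abundant negative clone may simply propagate well, and it can reasonably be set aside.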